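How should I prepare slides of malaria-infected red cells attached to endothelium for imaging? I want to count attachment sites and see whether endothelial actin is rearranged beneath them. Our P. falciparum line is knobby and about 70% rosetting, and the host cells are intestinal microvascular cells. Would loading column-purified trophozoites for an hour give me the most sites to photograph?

Load unpurified, synchronized rings instead, and let them mature on the monolayer overnight in heparin-free medium, at 5% parasitemia and 1% hematocrit. They then touch the endothelium before rosettes can get in the way. With a rosetting line, purified trophozoites mostly stick to one another. Even gentle rinsing can dislodge the cells you want, so before fixing, prop the slide upside down in warm, bicarbonate-free RPMI for 30 minutes and let loose cells drop off. Not every lab sees a benefit, so pilot both starting stages with positive and negative controls.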